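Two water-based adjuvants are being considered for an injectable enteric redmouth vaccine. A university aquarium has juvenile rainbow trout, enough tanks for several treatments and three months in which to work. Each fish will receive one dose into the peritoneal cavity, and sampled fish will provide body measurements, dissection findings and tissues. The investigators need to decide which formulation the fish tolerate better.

Consider what produces the findings in one fish. It has some background changes, to which the injection, the antigen and the adjuvant add their effects. Separating these requires untreated, buffer-only and antigen-only groups, with an oil formulation as a yardstick. The effects also run on different clocks: swelling can resolve while oil-related pigment is still emerging. Two samplings are therefore needed, such as weeks three and ten at 15 °C.

The reaction can then leave four kinds of trace: adhesions, pigment, fluid and microscopic lesions. One number could summarize them only if they travelled together. The standard Speilberg score follows adhesions and reserves pigment for grades 5–6, but trout readily develop pigment with no adhesions, even without adjuvant. Two quite different formulations can thus tie near zero.

It follows that each trace needs its own record, taken in this order.

1. Inspect the unopened abdomen for distension, since cutting lets fluid escape. Slit the belly, sparing the injection site, and distinguish fluid from residual vaccine in your notes.

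2. Assign the Speilberg grade. Then, most importantly, rate adhesions and pigment independently as absent (0), single (1), moderate (2) or extensive (3). Expect pigment mainly in fat beneath the puncture.

3. Since those ratings are blind to microscopic change as well as fluid, fix anterior kidney, heart, liver, spleen and the injection site with its fat regardless of appearance. Assess inflammation and necrosis with hematoxylin and eosin. Find fibrin by its red colour in martius scarlet blue, treating deposits in vessels as suspected thrombosis.

Analysis reverses this process. Compare each score among treatments within a sampling by Kruskal–Wallis and Dunn's tests, and express every finding as affected/examined. Attribute fibrin, Mott cells, melanomacrophages or liver vacuolation to treatment only after comparing timing, site and frequency with contemporaneous controls. Interpret condition, K = 100 × weight (g) / fork length (cm)³, beside the dissection notes, because the numerator includes fluid.

This reasoning rests on sparse observations in rainbow trout, so let your two samplings test the trends. Whether vaccines cause thrombosis, and whether small spots matter to the fish, remain open questions.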